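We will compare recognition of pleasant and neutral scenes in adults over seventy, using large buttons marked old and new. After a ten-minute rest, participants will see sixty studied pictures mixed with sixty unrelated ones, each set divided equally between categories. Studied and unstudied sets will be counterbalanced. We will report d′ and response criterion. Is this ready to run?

One set might be more distinctive than the other, but counterbalancing covers that. I also considered whether an unwanted trait could lift one category's score. This happens when old/new tests credit the rejection of near-copies: someone who cannot retrieve the original answers correctly, and poorly remembered scenes seem finely discriminated.

For that to occur, forgetting must earn credit on altered versions of studied pictures. This test has none, as every unstudied picture is unrelated. Forgetting a studied scene produces a miss and lowers the score, as it should.

Two choices suit both the standard signal detection measures and these older participants. Calculate d′ and criterion from each category's own hits and false alarms, compare within participants, and run it as written.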